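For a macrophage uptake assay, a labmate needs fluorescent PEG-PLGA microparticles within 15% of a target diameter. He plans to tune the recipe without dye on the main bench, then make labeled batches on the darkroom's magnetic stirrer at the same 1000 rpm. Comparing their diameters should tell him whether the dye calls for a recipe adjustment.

He risks blaming the dye for the move to the darkroom. Switching stirrers at unchanged rpm can alter mean diameter by roughly a third, about twice his tolerance. His units might agree, since the effect is documented for just two models and has no confirmed explanation. Finding out would take three dye-free batches on each, with the gap and scatter in batch means both well under 15%. The simpler course is to do the tuning and the labeled batches on the darkroom stirrer, with one bar, vessel and needle, and I recommend that.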